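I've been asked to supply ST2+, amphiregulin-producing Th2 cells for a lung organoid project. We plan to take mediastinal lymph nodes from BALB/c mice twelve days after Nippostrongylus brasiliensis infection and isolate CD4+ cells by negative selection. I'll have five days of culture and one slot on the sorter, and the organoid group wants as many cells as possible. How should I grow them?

Any Th2 recipe I pull off the shelf will assume naive cells, whereas the ones I want will already have met their antigen in the animal. When cells join a protocol partway through their development, its opening stimulus may be redundant, or may even steer them away from the next stage. They can still multiply well, so growth would give me no warning.

Here that stimulus would be anti-CD3/CD28, and the next stage is the response to a tissue signal. With cells primed by Heligmosomoides polygyrus, the antibodies lower both the frequency and the number of ST2+ Th2 cells, even with IL-33 present. Nobody knows why. For another worm and another lymph node I can only suspect the same, but I'd risk handing over plenty of GATA3+ cells that make hardly any amphiregulin.

My lead condition will therefore have no T cell receptor stimulation: total CD4+ cells at 0.5 million/mL in uncoated wells, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and no IL-4 or anti-IFN-γ. A pilot will set this against IL-2 alone and against both cytokines plus anti-CD3/CD28. If the pattern carries over, IL-2 and IL-33 without antibodies should give the most GATA3+ST2+FOXP3− cells per well on day five, and I'll choose by that count.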